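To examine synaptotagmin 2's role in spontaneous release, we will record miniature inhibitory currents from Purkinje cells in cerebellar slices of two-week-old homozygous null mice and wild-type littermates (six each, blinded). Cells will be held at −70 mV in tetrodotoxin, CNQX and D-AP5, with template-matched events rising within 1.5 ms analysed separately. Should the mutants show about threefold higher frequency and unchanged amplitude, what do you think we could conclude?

Let's write miniature frequency as the number of release sites, times the spontaneous fusion rate per site, times the fraction of events we detect. Tetrodotoxin removes spike-driven release, and the glutamate blockers leave us with inhibitory currents. Which term has tripled?

We should consider synapse number, since these animals have developed without the protein and might compensate for weak evoked inhibition by making more contacts. To explain the whole result, though, they would need about three times as many functional sites by two weeks of age. That would be drastic remodelling. Even a 30% increase would leave a roughly 2.3-fold rise per site. Increased spontaneous fusion is also what we expect when a fast synaptotagmin is lost, so extra synapses are an unlikely main explanation. Counting inhibitory terminals would refine the per-synapse figure.

Could we simply be detecting more events? Larger quanta would lift more of them above threshold, but we would expect a changed amplitude distribution. Unchanged amplitude argues against that, and the fast-rising subset limits the effect of dendritic filtering. That subset is enriched for inputs near the soma, chiefly from basket cells, although it does not identify them uniquely.

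We can reasonably conclude that synaptotagmin 2 normally restrains spontaneous GABA release onto Purkinje cells, consistent with a presynaptic clamping role, with no evident change in quantal size. If the fast events show the same increase, that supports an effect at basket terminals. These recordings would not tell us whether the protein blocks fusion directly or keeps another calcium sensor from driving it.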